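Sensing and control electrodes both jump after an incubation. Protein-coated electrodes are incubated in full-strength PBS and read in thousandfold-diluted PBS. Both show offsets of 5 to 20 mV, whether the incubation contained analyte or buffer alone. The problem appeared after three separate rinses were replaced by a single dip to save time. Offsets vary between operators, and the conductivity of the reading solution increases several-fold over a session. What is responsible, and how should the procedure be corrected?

Salt carryover from the incubation is responsible. Just 1 µL of PBS per millilitre of reading solution roughly doubles its ionic strength, changing the interfacial potential of both electrodes. A single dip leaves an amount that varies by operator.

Restore three separate rinses in reading buffer, about 10 seconds each, with fresh liquid for each cycle. Rinse the holder too, and drain against a tissue without touching or drying the coating. Read in a fresh aliquot after a fixed settling time.

To confirm the fix, each operator should run buffer-only incubations, aiming for offsets around 1 mV or less and conductivity within 5% of fresh solution. If conductivity still climbs, check the reference electrode for KCl leakage and use a double junction. Repeat the affected measurements, because subtraction cannot remove unequal carryover.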